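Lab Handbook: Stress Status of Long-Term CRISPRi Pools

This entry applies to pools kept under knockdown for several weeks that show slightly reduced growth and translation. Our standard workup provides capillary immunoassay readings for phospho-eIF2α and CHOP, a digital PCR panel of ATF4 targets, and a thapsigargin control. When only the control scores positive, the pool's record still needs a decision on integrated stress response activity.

1. Record "unresolved," because assays that detect thapsigargin can still miss chronic, weak activation.
2. Introduce RFP behind ATF4's two upstream open reading frames to report translation. Include GFP under a separate, matching promoter to correct for general expression.
3. Run flow cytometry on four days. Divide median per-cell RFP/GFP by the same-day vehicle-treated nontargeting value to remove drift.
4. Score activation when independent guides repeatedly exceed 1 and both ISRIB and guide-resistant cDNA reverse this, which supports specificity.
5. Examine both channels, since validation is thin and declining GFP mimics activation.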